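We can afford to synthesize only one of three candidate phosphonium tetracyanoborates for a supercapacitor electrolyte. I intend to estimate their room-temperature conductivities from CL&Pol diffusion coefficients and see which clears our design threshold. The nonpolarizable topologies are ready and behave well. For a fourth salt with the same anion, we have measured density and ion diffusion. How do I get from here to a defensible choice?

Your decision depends most on the anion charges. Conventional CHELPG values can make polarizable tetracyanoborate cluster, cutting diffusion, and hence estimated conductivity, by a factor of about four to seven. The cations may still rank correctly while every candidate wrongly misses your threshold.

Run an atomic dipole moment corrected Hirshfeld (ADCH) analysis on the optimized anion in Multiwfn. Give equivalent atoms their mean charge, keep the total at exactly −1, and enter the values before attaching Drudes. Restrict Lennard-Jones well-depth scaling to interactions between cations and anions, and read the pair file to verify it. Extending it to all pairs can inflate diffusion tenfold or more.

This approach has little validation beyond a few such liquids at 298 K, so simulate your fourth salt first. Require agreement with both measurements, and no growth of short anion–anion contacts over its nonpolarizable counterpart.

Then calculate σ = ne²(D₊ + D₋)/(k_BT) for each candidate, where n is the number density of ion pairs. Leave a margin, because this Nernst–Einstein estimate ignores correlated motion and usually runs high.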